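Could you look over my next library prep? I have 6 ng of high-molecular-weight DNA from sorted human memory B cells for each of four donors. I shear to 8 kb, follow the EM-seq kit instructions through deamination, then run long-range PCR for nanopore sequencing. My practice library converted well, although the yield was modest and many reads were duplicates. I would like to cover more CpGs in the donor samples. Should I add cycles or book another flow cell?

Change the denaturation first. More cycles or sequencing would mostly revisit the molecules you already have. The kit's 85 °C step in 20% formamide probably breaks some of your 8 kb strands, and a single break makes a strand unamplifiable.

After the TET2/BGT cleanup, recover the DNA in 6.6 µL and add 13.4 µL formamide. At roughly 67% formamide, 80 °C is enough to separate the strands. Give it 10 minutes, move it straight to ice, and build the 100 µL APOBEC reaction in that tube. The enzyme copes with the formamide, so you need not remove it. Afterwards, purify, amplify with a uracil-tolerant long-range polymerase, and clear short products with 0.82–0.9 volumes of ProNex beads.

You should get more library, with a read N50 near 5 kb. The gain in complexity is less firmly established, so split some practice DNA between the two conditions and keep the cycle number equal. Compare duplicates and CpGs covered at the same depth, and confirm that an unmethylated spike-in still converts.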